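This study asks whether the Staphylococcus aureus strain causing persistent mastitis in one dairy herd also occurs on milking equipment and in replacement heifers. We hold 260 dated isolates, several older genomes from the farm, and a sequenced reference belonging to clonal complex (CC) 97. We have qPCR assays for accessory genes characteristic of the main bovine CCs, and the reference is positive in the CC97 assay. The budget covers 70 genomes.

We will exclude isolates only by positive assignment to another CC, and will sequence those left unassigned. An accessory gene can be present in the reference yet absent from almost identical isolates. Discarding CC97 negatives could therefore erase a route of transmission.

**Preparation.** We will rank the CCs known on the farm by frequency, using common bovine CCs where records are lacking. We will also inspect the older CC97 genomes for marker loss.

**Cutoffs.** Each assay will be run on known positive and negative isolates at the study's DNA concentration. Its cycle threshold cutoff will sit just above the early group of true positives. Intermediate signals will count as unassigned even if they pass a published cutoff, because a false assignment could remove a match.

**Screening.** CC97 positives will be retained. All other isolates will pass through the remaining assays in rank order, leaving the candidate pool at their first clear positive.

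**Sequencing.** Unassigned isolates confirmed as S. aureus will have places reserved first. A few places will go to excluded isolates to verify their CCs, and the rest to CC97 positives across animals, equipment and dates. If capacity runs short, we will sample both candidate groups and report unsequenced candidates as unresolved.

**Matching.** Genome-wide distance to the reference will determine matches, irrespective of marker status.

**Screen performance.** We will estimate the proportion of CC97 missed as Uf/(P + Uf). P is the number of marker positives, U is the number unassigned, and f is the proportion of sequenced unassigned isolates that prove to be CC97. We will search missed genomes for the marker to distinguish absence from PCR failure, including raw reads in case the region assembles poorly.

**Limits.** This precaution rests on narrow evidence from the Listeria marker lmo1118. Our marker may be stable, which the estimate above will help establish. Many unexpected CCs would make the extra assays less useful, and funding to sequence every negative would make them unnecessary.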